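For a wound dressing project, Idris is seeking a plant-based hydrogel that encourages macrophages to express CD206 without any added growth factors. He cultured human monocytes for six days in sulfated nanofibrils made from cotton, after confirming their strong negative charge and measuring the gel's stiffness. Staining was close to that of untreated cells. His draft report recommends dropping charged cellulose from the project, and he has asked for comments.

The recommendation goes too far, because sulfate cannot stand in for every anionic group. Sulfated nanofibrils induce little CD206 above background. At similar stiffness and substitution, expect carboxylate to leave somewhat under half the cells positive and phosphate a large majority. The mechanism is unknown, but a charge measurement will not identify the useful material.

Idris should test phosphorylated fibrils at 0.5% w/v, carrying about 0.84 mmol/g of phosphate. After autoclaving, he should stir in 10× PBS at one volume to 19, followed by concentrated monocytes at one volume to 20, so that the gel stays near its starting strength. Comparison gels should have their solids adjusted to match storage modulus at 37°C, since equal concentrations give unequal stiffness. On day six he should record viability, positive fraction and intensity, with unstimulated and M-CSF/IL-4 controls for every donor.

The evidence is limited to one wood-derived phosphorylated material, so cotton needs testing beside it. These cells can also lack CD163 and release more IL-1β, so CD206 alone would not show that a dressing calms inflammation.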